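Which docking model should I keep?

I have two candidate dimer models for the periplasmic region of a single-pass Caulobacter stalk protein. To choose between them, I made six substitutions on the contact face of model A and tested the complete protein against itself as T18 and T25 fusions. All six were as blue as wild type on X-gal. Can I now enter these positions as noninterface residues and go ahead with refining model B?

Best answer: Not yet. Full-length fusions can stay blue despite a damaged interface, possibly because the membrane concentrates them or host proteins bridge them.

Delete the tail and transmembrane helix, add no signal peptide, and fuse T18 and T25 to the N-terminus of the entire periplasmic region. You want it expressed in the cytoplasm, provided it folds without periplasmic disulfides or cofactors. Once wild type clearly beats empty vectors, retest each substitution in both partners and immunoblot the negatives. Evidence for this approach is limited, so crosslink representative full-length mutants before setting docking restraints.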